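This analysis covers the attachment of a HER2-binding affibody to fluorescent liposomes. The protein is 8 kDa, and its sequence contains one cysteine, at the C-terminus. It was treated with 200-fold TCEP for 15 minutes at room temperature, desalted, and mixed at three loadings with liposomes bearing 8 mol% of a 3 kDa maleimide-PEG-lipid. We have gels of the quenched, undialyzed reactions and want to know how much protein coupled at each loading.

We will measure band intensities and report coupling efficiency as conjugated / (conjugated + free). These reaction conditions can attach several lipids to a nanobody, because TCEP can apparently open its buried disulfide and expose two more thiols. This affibody has only one cysteine, so it has no internal disulfide to open and offers one thiol however thoroughly it is reduced. The ordinary efficiency calculation therefore answers the question. We will locate the conjugate, expected near 11 kDa, against a free affibody lane, and keep the reduction and lipid composition as they are.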